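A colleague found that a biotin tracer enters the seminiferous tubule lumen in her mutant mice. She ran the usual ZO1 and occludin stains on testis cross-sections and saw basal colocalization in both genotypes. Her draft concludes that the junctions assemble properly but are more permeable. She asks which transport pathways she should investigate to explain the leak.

The evidence for proper assembly comes entirely from cross-sections. These cut the junctional mesh edge-on, where disconnected fragments can still produce overlapping basal dots. Physical gaps therefore remain a possible explanation for the leak. Before pursuing transport, she should stain whole-mount tubules for ZO1, take confocal stacks from the surface, and project only the near wall. She should compare several regions per mouse with controls prepared alongside, which must show connected cell outlines. Fragmented mutant outlines would redirect the project toward junction structure. Meanwhile, her draft should say only that both proteins remain basal.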